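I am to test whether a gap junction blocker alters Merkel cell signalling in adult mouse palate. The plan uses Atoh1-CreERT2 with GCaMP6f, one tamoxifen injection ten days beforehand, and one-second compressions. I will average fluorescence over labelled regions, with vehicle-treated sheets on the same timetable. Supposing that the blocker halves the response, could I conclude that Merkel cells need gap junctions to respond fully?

Rundown is the obvious objection, but the time-matched vehicle sheets will account for it.

What bothers me is that a single genetic label vouches for everything I measure, and its reputation was earned in another tissue. Lineages that nobody checked can share a label, and whatever they do is then booked to the target. I remember that a fly "brain" driver can produce extra sleep followed by an apparent rebound, although the rebound probably comes from nerve cord neurons that it also reaches.

My equivalent of the cord would be the surrounding epithelium. If the blocker quietened only those cells, my average would fall, and I would assign Merkel cells a dependence they might not have.

The risk is real. In adult oral epithelium, Merkel cells may make up only about a tenth of this driver's labelled area, though the evidence is thin. Non-Merkel cells also respond to compression, sometimes in spreading waves. I could therefore claim only an effect on labelled epithelial cells.

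I will switch to VGLUT3-Cre, stain whole mounts for GFP and keratin 8, and count what fraction of GFP-positive cells carry both. If nearly all do, I will compare blocker and vehicle in single cell bodies 9–12 µm across, leaving out irregular patches.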